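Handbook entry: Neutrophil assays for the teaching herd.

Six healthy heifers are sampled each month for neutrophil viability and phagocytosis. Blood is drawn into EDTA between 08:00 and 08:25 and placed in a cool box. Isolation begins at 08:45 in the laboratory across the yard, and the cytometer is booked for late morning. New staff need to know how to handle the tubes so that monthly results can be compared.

The usual practice is to chill blood until the bench is ready, which fails when waits stretch to six hours or more, because bovine neutrophils undergo apoptosis even in the cold. Here the oldest tube waits 45 minutes, well inside the three-hour working limit, so the usual practice is sound.

1. Collect into EDTA as normal, because citrate offers no overall viability advantage.
2. Carry the tubes over together, since all will arrive fresh.
3. Isolate at 08:45 and compare results as usual, because this short, consistent wait needs no adjustment.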